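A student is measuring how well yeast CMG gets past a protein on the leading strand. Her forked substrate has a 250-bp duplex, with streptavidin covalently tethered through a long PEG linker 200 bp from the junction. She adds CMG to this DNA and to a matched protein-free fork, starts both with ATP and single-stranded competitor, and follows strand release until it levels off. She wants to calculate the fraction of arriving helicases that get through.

A released strand appears when a helicase loads, travels to the modified site, passes it and finishes the duplex. Call the probability of loading L, that of completing the journey on bare DNA T, and that of passing the protein B. After background subtraction, the single-turnover plateaus are Y₀ = L₀T for the control and Y₁ = L₁TB for the modified fork. Their ratio is therefore (L₁/L₀)B.

The loading terms can differ when a protein is bound beforehand close to the junction of a short fork, where it apparently gets in CMG's way. That situation calls for loading the helicase before attaching the protein. Here the protein lies 200 bp away, nearly 70 nm along the DNA, so it does not crowd the loading site. Its covalent tether also prevents it from drifting off during the reaction.

She can therefore set L₁ equal to L₀ and use the ordinary estimate, B = Y₁/Y₀. She should divide released strand by total lane signal, subtract the enzyme-free background, and take the ratio of plateaus for each replicate. Her existing reactions are suitable as they stand.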